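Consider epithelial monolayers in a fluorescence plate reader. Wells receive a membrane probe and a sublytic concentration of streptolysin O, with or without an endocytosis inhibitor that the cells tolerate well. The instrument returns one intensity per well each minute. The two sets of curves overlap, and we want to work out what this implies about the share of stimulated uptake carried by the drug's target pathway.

Model the toxin-induced signal as S = E + D, where E is uptake in intact cells and D is any injury-related contribution. A drug blocking fraction b gives S′ = (1 − b)E + D′. Therefore, S − S′ = bE − (D′ − D).

Overlap implies b = 0 only if D′ = D, which separate tolerance tests cannot establish. Since this injury contribution is hypothetical, measure propidium iodide-positive fractions during uptake with vehicle, drug, toxin and both. Retest at lower toxin concentrations, interpreting only those with measurable stimulation, permeabilization below about 5%, and no added damage from the drug.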